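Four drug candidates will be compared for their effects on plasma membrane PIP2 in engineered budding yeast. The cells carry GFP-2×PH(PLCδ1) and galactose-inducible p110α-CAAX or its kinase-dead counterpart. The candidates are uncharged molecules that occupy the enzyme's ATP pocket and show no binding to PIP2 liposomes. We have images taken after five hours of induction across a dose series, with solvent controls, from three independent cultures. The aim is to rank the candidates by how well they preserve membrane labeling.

Labeling will be read directly. This reporter can mislead when a compound acts by binding PIP2, because the probe probably shields the lipid. That case requires a weaker enzyme that lowers PIP2 only partway, so that further loss becomes visible. These candidates bind the kinase and do not compete with the probe. The existing strain is suitable, and its severe depletion gives ample room to see rescue.

1. We will check the solvent controls first. Kinase-dead cells should have clear rims, while cells with active enzyme should mostly lack them. Cultures without this separation will be repeated, since they cannot show rescue reliably.

2. A scorer unaware of treatment will classify over 100 cells per condition from each culture, using one definition of membrane labeling. Cells without detectable GFP will be excluded and their frequency recorded.

3. Percentage rescue will be calculated as 100 × (T − A) / (D − A). Here T is the percentage labeled in the treated active strain, A is that in the active strain with solvent, and D is that in the kinase-dead strain with solvent. Controls will come from the same run.

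4. Treated kinase-dead cells will be inspected at every dose. Doses that damage them or alter their labeling will be flagged, because those effects do not depend on p110α activity.

5. Rescue will be fitted against log concentration for each culture. Candidates will be ranked by the concentration giving 50% rescue, with maximum rescue and variation between cultures reported alongside. Those that never reach 50% will be listed without extrapolation.

6. We will check p110α abundance by immunoblot at effective doses, since blocking galactose induction would also preserve labeling.

The ranking will describe potency in yeast, which reflects uptake and efflux as well as enzyme inhibition.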